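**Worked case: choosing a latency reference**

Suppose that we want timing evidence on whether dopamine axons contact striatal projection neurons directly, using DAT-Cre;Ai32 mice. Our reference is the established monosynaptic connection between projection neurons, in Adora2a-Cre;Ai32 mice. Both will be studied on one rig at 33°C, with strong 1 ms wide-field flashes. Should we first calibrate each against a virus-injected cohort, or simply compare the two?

Differences in equipment lag, the usual worry, are excluded by the shared rig.

Using one delay as a yardstick for another can mislead if only one includes an extra start-up time. Reporter ChR2 can add such a time relative to virus, probably because expression is lower, making a direct input late although its jitter stays low.

That trap needs a reference made by another expression route. Both of our lines use Ai32, which is the condition under which the ordinary comparison is appropriate. We therefore skip the viral cohorts and compare the two directly, taking each cell's mean and standard deviation of single-sweep onsets. Matching latency and low jitter would support direct transmission.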